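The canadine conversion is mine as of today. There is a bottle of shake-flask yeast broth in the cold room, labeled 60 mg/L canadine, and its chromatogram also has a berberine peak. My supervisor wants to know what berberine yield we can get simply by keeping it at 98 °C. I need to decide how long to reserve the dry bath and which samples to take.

I should reserve two full days, because berberine keeps forming long after most canadine has vanished. Quitting at hour four could leave me with only a quarter of the attainable product. I'll assay unheated broth, then pull capped triplicates at four hours and every twelve hours from the start, until berberine is flat within replicate scatter. Only then can I call anything lost. That existing peak would inflate my answer, so I'll subtract starting berberine from the final molar concentration before dividing by starting canadine.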